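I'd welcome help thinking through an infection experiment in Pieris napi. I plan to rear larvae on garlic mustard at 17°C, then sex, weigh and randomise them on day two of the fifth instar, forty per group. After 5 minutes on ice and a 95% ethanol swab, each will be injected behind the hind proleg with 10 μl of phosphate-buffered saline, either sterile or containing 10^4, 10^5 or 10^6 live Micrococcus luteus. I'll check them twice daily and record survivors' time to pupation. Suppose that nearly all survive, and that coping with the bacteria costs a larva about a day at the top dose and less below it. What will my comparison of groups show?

You should see pupation about a day later at 10^6 bacteria than with sterile saline, with smaller delays at the lower doses.

The wound and 10 μl of fluid might slow development themselves, but your controls receive the same chilling, swab and injection, so that shared delay drops out of the comparison. With nearly all larvae surviving, selective deaths will not distort it either.

If pupation times have a standard deviation of roughly a day, forty per group gives a 95% interval of about ±0.45 days on each difference, and twice-daily checks add little noise. The top-dose delay should therefore be clear, although the lowest dose may be indistinguishable from saline.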